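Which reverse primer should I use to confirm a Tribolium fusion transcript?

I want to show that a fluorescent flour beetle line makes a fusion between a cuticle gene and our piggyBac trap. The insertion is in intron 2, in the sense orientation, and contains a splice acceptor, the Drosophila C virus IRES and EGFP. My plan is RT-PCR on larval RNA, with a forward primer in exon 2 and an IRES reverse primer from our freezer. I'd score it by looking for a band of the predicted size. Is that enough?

Put the reverse primer inside the EGFP coding sequence, and sequence everything that amplifies. In a mosquito, a trap with this IRES can glow while host exons join a cryptic acceptor just ahead of the reporter, cutting the IRES out. It is an open question whether beetles do likewise. If yours does, the freezer primer would miss those messages, and a blank lane could make you reject a real fusion. EGFP is present in both forms.

Prepare RNA from fluorescent larvae and set up reactions with and without reverse transcriptase. Amplify from exon 2 into EGFP. Sequence each product, including any that runs well below the predicted size, and align it to the gene and the cassette to see which cassette base follows exon 2.

If you find only the planned junction, your IRES primer is fine for this line. If you find one farther downstream, stay with EGFP. If you find both, quantify them in separate assays, since shorter templates amplify more readily. Report the fusion using the junction you actually sequenced.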